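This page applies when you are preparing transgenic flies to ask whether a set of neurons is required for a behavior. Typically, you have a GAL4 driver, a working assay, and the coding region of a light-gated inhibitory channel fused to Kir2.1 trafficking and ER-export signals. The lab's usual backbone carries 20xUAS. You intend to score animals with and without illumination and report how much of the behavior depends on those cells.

The pairing of 20xUAS with signals that improve membrane delivery deserves attention. It can, with some opsins, impair unlit animals. Light may still have a significant effect, so a simple on/off comparison conceals the impairment and understates the neurons' role.

1. Match the backbone to the channel. Start signal-bearing Aion at 5xUAS, as in pUAST-attB, because this can silence adequately where 20xUAS harms the baseline. That evidence covers only one neuron type. Start KCR1 with its validated 20xUAS lines, since 5xUAS is untested.
2. Before anything else is scored, compare unlit, retinal-fed experimental animals with driver-only and effector-only controls. This reveals defects that precede activation.
3. If they differ, eliminate stray light, which slow channels integrate over minutes. Give bistable channels closing light and retest. Reduce expression if the difference remains.
4. Score behavior before opening, after opening, and after closing, to establish reversibility. Run GtACR1 or Kir2.1 under the same driver to judge potency.
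5. Retain the lowest tested expression that gives normal unlit behavior, adequate silencing, and recovery, because extra protein adds risk.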